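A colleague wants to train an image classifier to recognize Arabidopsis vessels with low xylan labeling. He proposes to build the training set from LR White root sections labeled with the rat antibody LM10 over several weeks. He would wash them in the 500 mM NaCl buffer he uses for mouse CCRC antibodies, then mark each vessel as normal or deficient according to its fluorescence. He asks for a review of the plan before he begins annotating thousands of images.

Compare LM10 labeling at 100 and 500 mM NaCl before annotating anything. With the saltier wash, LM and JIM antibodies bind less consistently on Arabidopsis LR White sections. Normal vessels could be marked deficient, and the classifier would learn those mistakes. Success with CCRC antibodies offers no protection.

For the lower concentration, wash and dilute the anti-rat secondary in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. Give each buffer about three slides of adjacent sections from known positive tissue, plus a control without LM10 to show background. Use the same lots, dilutions, timing and exposure. Then do it again on a different day, as one good session can conceal a sporadic problem.

"Can I count on the lower salt to cure it?" he asks.

No. The recipe gives interpretable LM10 labeling, but how much steadier it makes it is unresolved. If both buffers fail, troubleshoot the antibodies and sections. If both succeed each time, keep the original. If low salt gives stronger or more uniform specific signal, build the entire training set with it.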